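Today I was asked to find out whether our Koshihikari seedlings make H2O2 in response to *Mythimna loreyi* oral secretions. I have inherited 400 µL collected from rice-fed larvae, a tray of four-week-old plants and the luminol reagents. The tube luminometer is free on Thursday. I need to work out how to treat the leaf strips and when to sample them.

These secretions dim luminol as well as stimulating the leaf, and even at 1:500 they could mask my whole burst. Diluting would cost me elicitor, and I doubt heat would touch a small inhibitor.

I'll therefore dialyze the cleared secretions against cold water on Wednesday night, using 3.5 kDa tubing, and keep the contents of the bag. Rested strips will get that fraction at 1:100, adjusted for swelling. I'll sample them and their water controls before dosing and at one, three and five hours, then compare the rises from baseline.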